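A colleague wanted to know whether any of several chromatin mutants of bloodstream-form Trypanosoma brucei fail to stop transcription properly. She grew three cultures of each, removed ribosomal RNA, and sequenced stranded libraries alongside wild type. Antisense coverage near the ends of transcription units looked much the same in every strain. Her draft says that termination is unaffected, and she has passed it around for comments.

The conclusion needs a second library type behind it. Depleted libraries recover roughly 10 to 100 times more wild-type antisense than poly(A) libraries, which probably buries changes in a small polyadenylated fraction. They reveal the broad increase caused by losing histone variant H4v, yet miss the peaks near termination sites caused by losing base J. Her mutants could have the second kind of defect, and more reads would not enlarge it.

She should return to the same RNA samples and make stranded oligo(dT)-selected libraries, ideally adding a J-null control for these and an H4v knockout for the depleted set. She should then count each strand in 5 kb windows at 1 kb steps, scale to reads per million mapped, and divide mutant by wild type within each preparation. After confirming that sense coverage is stable, she can score local peaks and unit-wide increases separately.

Until then, the draft can say only that antisense was unchanged in rRNA-depleted RNA. Any new peaks would need nascent RNA measurements to distinguish readthrough from altered processing or stability.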